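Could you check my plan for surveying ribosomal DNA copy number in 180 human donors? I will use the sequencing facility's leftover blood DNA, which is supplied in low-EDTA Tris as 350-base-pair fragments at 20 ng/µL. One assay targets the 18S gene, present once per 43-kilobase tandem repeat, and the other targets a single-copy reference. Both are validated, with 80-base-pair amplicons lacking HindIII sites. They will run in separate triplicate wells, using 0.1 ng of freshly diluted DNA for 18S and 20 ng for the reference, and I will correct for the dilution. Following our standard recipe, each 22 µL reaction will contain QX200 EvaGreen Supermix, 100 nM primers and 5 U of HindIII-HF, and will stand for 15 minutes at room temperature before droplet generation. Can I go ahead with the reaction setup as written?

The main hazard in counting a tandem repeat by droplet PCR is that linked copies enter one droplet and register as one. That could make a 15-minute room-temperature digest a concern. Here, however, the DNA is already in 350-base-pair fragments, while successive 18S copies lie 43 kilobases apart. They are therefore separated regardless of digestion. HindIII is redundant, but it cuts neither amplicon and should be harmless.

Fragmentation could instead destroy targets. The fraction retaining an intact amplicon is roughly (350 − 80 + 1)/350 = 0.77. Both amplicons are the same length, so this loss should cancel in the ratio, even if fragment size varies among donors.

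Saturation is another possibility. At 3.3 pg per haploid genome, the reference well receives 20,000/3.3 × 0.77, or about 4,700 intact targets. Assuming 200 repeats per haploid genome, the 18S well receives 100/3.3 × 200 × 0.77, also about 4,700. With 0.85 nL droplets, that gives 4,700 × 0.85/22,000, or about 0.18 copies per droplet, leaving ample room for severalfold variation between donors.

EvaGreen also binds template DNA, which can raise the negative baseline, but 20 ng is a modest load. The low-EDTA buffer will not meaningfully deplete magnesium at these volumes, and the hot-start polymerase remains inactive while the reactions stand.

Finally, separate wells mean that dilution error enters the ratio. Error in the stock concentration cancels because both inputs come from the same tube, however, and fresh dilution limits losses to plastic. What remains is ordinary pipetting error, which does not call for a different setup.

Yes, the reactions can go ahead as written. Both assays should fall comfortably within the quantitative range, and confidence in that is high. With a dilution factor of 20/0.1 = 200 and an autosomal reference, copies per diploid genome equal the measured 18S-to-reference concentration ratio × 200 × 2.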